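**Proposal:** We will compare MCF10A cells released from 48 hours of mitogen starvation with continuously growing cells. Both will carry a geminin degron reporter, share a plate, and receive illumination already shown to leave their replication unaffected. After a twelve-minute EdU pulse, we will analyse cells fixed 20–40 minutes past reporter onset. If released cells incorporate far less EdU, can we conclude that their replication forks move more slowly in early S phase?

**Review:** Most readers will worry about light damage, but your validated illumination answers that.

My concern is that two populations are aligned by a landmark calibrated in just one of them. Doing so imposes the first group's behaviour on the second, and the mismatch then turns up disguised as a result. Biochemists risk this with quenched RNA probes, which are dim in solution but can be bright in a gel, probably because the quencher is chemically altered. Applying the solution's correction to the gel understates how much probe was cut.

Your borrowed correction is a lag of zero between onset and replication. That is about right for cycling MCF10A, but in the first cycle after starvation EdU becomes detectable around an hour after onset. At 20–40 minutes, expect the released median to sit near G1 background. You would be attributing slow forks to cells that may not yet have started. Replication stress may contribute to the delay, but this is unproven, and the hour itself rests on little data.

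Please establish a separate offset for each condition. Keep your pulse, fix immediately, and extend the analysis across the first few hours after onset, using 20–30 minute bins of over 50 cells. Find when each median climbs and remains above that of reporter-low G1 cells, and check that replicates agree. Then compare EdU at equal times after those corrected starts, describing any remaining difference as one in overall DNA synthesis.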